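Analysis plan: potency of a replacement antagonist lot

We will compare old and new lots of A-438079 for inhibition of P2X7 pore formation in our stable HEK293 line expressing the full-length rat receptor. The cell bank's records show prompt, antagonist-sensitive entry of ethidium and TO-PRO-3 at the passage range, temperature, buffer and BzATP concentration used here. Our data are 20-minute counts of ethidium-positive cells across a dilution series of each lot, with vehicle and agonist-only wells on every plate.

Ethidium is small enough to enter cells whose permeability falls short of the canonical P2X7 pore. This matters in an uncharacterized cell type, where a high positive fraction can coexist with exclusion of larger molecules. A pore claim there requires a second, larger dye and a comparison of onset times against a pore-forming control.

Our line already has documented, antagonist-sensitive TO-PRO-3 entry under the present conditions. Its large pore is validated, so we will use the ethidium counts alone.

1. We will exclude detaching cells, which may stain independently of the receptor.
2. On each plate, cells will count as positive above the vehicle mean intensity plus three standard deviations.
3. Each well's positive fraction will be converted to percent response as 100 × (well − vehicle) / (agonist only − vehicle).
4. We will fit a four-parameter logistic curve for each lot within each independent run.
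5. We will report the geometric mean ratio of new to old IC50, with its 95% confidence interval across runs.

That ratio will serve as our comparison of potency against pore formation.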